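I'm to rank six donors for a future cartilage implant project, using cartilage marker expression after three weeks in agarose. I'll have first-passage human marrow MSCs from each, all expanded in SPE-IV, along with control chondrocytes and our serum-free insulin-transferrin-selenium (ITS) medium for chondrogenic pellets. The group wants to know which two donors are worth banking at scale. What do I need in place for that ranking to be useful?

Marker readings depend on cells surviving, and these MSCs die in agarose in the ITS medium that differentiates them as pellets. I could end up ranking donors on dying cultures. My chondrocytes might give no warning, since they appear to survive those conditions.

Including 5% SPE-IV from embedding gives good viability at day 10 and leaves differentiation possible. Later survival is less certain, so I'll stain intact gels with live/dead dyes at harvest before ranking anyone. All six donors will get 5% SPE-IV in every feed, starting at casting.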